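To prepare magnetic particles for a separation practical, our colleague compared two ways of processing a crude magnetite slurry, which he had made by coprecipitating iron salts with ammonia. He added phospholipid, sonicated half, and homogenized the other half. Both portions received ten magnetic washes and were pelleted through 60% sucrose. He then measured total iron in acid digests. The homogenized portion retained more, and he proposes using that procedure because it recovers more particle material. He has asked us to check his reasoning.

His reading of the iron assay is appropriate, and he can compare the procedures in the ordinary way.

The same workflow needs more care when the particles are extracted from magnetotactic bacteria. There, cells that resist lysis can persist through the magnet steps and the sucrose, and magnetite may make up only 25–45% of the iron inside them. A mass balance suggests that leaving a tenth of the cells unbroken can exaggerate free magnetosomes by around 25–45%, so the less effective treatment can appear more productive.

This slurry was precipitated from iron salts. It never contained cells, and the sonicator and homogenizer served only to disperse it. Any iron still in solution leaves with the washes, so the retained iron represents particles. Cell counts and a lysis adjustment would serve no purpose.

He should finish the comparison as follows.

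1. He should confirm that both halves came from well-mixed slurry and record the starting volume of each.

2. He should resuspend each product fully before sampling, because magnetite settles quickly, and digest the samples until no dark solid remains.

3. He should read the digests against iron standards in matching acid, subtract a reagent blank, and keep the readings within the calibration range.

4. He should multiply each concentration by its dilution factor and product volume, then divide by the starting slurry volume. This gives recovered iron per milliliter of input. Multiplying by 1.38 expresses it as magnetite equivalent, excluding the lipid.

5. He should repeat the preparation independently a few times and report the mean difference between paired halves with its uncertainty.

If the advantage holds beyond the variation between preparations, homogenization recovers more particle material, and he should adopt it for the practical.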